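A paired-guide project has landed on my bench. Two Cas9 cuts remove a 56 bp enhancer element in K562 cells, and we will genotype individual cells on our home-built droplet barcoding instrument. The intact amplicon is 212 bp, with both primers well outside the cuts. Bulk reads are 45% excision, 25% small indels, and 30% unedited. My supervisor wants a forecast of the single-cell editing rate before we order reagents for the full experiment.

The allele we designed is the one I am least sure of seeing. Droplet amplicon assays can undercount deletions above roughly 40 bp even when the primer sites survive, and our excision shrinks the product to 156 bp. Below about 170 bp, I should allow for poor recovery instead of counting on a PCR advantage.

Total editing is 70%, but subtracting the 45% excision leaves just 25% that I can provisionally count on detecting. If the pipeline discards missed alleles instead of calling them unedited, it would report 0.25 / 0.55, about 45%. I will forecast 25% and warn that excision-bearing cells could be scarce in the calls.

That is an extrapolation from slender evidence, and our instrument may behave differently. Before ordering, I will sequence one culture both ways and compare the excision frequency, then search raw reads and uncalled cells for the junction and check their depth. I will also try a longer amplicon whose reads reach both cuts. The forecast goes up once either amplicon demonstrably recovers the excision.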